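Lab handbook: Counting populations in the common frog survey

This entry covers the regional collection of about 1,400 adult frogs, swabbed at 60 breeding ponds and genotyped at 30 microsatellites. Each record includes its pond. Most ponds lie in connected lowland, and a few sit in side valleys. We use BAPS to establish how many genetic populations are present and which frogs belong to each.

Any grouping of ponds is also a grouping of frogs, so the best individual partition must score at least as well as the best pond partition.

1. Cluster ponds ten times with a maximum K of 30, because this smaller search is easier. The top log marginal likelihood becomes your target.
2. Cluster frogs in replicate with the same animals, loci and model, so that scores are comparable. Falling short of the target shows an incomplete search, even when replicates match.
3. Increase K to 100, 300, 500, 800 or beyond, until scores meet the target and cease improving. This step matters most, because a modest K gives a coarse start that can permanently hide small, similar populations. Evidence for these exact settings is thin, so let the scores guide you.
4. Where supported, also initialise from the pond solution, which gives small populations a head start.
5. Compare memberships between routes, retain the top scorer, and report settings and scores. Check for siblings, which can mimic populations, and remember that a better partition may still exist.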